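Two liquid layers form when a lipid extract is shaken with hexane and aqueous methanol. Analysts discard the fatty upper layer, but some ceramides go with it, so these look scarce beside the phospholipids.

Washing immune cells from mouse lungs can similarly make a damaging fibre look mild, possibly because congested areas retain their cells. In each case, what is recovered may differ systematically from what is left.

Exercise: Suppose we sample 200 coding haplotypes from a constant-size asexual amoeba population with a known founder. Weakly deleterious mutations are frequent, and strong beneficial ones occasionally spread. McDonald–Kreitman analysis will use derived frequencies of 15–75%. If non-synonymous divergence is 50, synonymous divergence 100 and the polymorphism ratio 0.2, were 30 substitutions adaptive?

Solution: The arithmetic, 50 − 100 × 0.2, trusts a partial collection, whose proportions mislead if recovery is selective. The layer left behind here is everything above 75%, where sweeps carry harmful mutations before fixing them. The ratio is therefore probably low, and 30 too high. A ratio of 0.3 would give only 20.

Establish the regime first. Calculate non-synonymous count/(synonymous count + 1) below 15%, and bootstrap whole sequences to see whether it clearly exceeds the middle ratio. If so, with sweeps present, recompute using all unfixed variants from 15% upward. Retain 15–75% under dominant clonal interference, and expect possible underestimates from both windows under background selection. Give both results with their counts.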